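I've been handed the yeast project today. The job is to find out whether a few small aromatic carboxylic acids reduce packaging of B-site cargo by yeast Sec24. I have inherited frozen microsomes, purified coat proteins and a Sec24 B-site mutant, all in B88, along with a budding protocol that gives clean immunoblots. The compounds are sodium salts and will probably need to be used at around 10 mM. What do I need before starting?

First I should look at what else could occupy that pocket. B88 has about 160 mM acetate, and acetate binds the B-site arginines that recognize carboxylates. My compounds would be outnumbered about sixteen to one. Clean blots only tell me that budding works. Cargo capture could already be weakened, and an active compound could look inactive.

So I'll replace the potassium and magnesium acetate with their chlorides. Changing only the reaction mix won't do, because the microsomes and proteins bring B88 with them. I'll wash and resuspend the microsomes in chloride buffer, exchange every coat stock into it, and balance the compounds with NaCl.

The sorbitol-free chloride recipe is for permeabilized mammalian cells, so I'll keep my sorbitol and first confirm coat-dependent budding. The mutant will define full blockade, and I'll correct for vesicle yield with B-site-independent cargoes.

I don't know how much acetate matters in yeast, and its affinity isn't established. I'll check by running both anions at equal ionic strength, each with and without compound.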